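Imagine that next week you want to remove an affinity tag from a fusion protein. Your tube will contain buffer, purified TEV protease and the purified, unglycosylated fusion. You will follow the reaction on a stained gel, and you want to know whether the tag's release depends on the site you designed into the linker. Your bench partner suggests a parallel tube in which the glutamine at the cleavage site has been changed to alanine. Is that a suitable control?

It is, and I want you to see why. There is a setting in which this sort of mutant causes trouble. O-GlcNAc transferase both cuts and glycosylates an HCF-1 fragment overexpressed in human cells. Change the cleavage-site residue there, and upstream glycosylation falls, even though losing cleavage by itself hardly matters. To ask how cutting affects the sugars in that system, you block cutting with a docking mutant.

Now look at what is in our tube. We have an ordinary protease and a substrate with no sugars, and nothing present can add any. There is no glycosylation for the substitution to distort.

So set up equal amounts of the original and mutant fusions, give them the same amount of protease, and incubate them for the same time at the same temperature. Keep a sample of each without protease to reveal any breakdown already present. Run them side by side. When the original releases its tag and the mutant stays whole, conclude that release depends on your designed site.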